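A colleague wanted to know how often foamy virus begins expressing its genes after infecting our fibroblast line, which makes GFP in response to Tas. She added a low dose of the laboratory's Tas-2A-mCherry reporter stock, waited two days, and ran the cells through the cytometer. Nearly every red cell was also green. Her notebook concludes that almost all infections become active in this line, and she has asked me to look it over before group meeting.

The conclusion does not follow, because this mCherry is translated together with Tas. A cell carrying a silent or defective genome that makes no Tas stays dark and is counted as uninfected. Her red gate selects for the very outcome she wants to measure.

She should repeat the experiment with a reporter whose red marker has its own constitutive promoter, such as RSV. Tas must start from a weak internal promoter, so she should plan for only about one red cell in ten to be green at two days, even in permissive cells. That expectation rests on narrow evidence, and a low-dose pilot should establish her own red fraction f and green share of red cells p.

She then needs N = k/(f × p) cells for k double positives. If f is 0.02 and p is 0.1, recording 200,000 cells gives 400, for about 5% relative error in p. She should report both red titer and green share. Her existing data still count active infections, but may undercount infected cells roughly tenfold.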